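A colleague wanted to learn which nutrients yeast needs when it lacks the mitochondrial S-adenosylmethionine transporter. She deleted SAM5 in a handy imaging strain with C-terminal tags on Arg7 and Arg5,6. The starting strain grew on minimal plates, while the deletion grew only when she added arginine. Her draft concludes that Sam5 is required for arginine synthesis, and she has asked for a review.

That conclusion blames the deletion alone for a defect that may require both tags. Individually tolerated tags can jointly block arginine synthesis, and genotype affects which pair does so: Arg2 with Arg5,6 in wild-type cells, but Arg7 with Arg5,6 without SAM5. Known contacts offer no assurance, since the first pair fails although cleavage should leave the Arg2-binding kinase untagged.

She should spot washed dilutions of untagged, single-tagged and double-tagged cells, with and without SAM5, on minimal plates containing or lacking 1 mM arginine. Her claim stands only if the untagged deletion needs arginine.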